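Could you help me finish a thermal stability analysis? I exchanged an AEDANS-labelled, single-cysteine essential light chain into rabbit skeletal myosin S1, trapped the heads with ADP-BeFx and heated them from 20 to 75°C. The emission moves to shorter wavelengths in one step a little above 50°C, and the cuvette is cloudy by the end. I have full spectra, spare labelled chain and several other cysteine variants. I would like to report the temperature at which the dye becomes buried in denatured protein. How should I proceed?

Your step may well report the light chain leaving the heavy chain. A released chain still surrounds its dye with protein, and it can emit about 5 nm further to the blue than a bound one. A blue shift therefore does not establish burial in denatured material.

1. Start with the measurement that matters most. Record unheated spectra of your spare chain and labelled S1 in the same buffer. If the free chain is bluer, release predicts your shift. If they match, release alone cannot explain it. Evidence for the direction is limited, so your own comparison must decide.

2. With excitation at 365 nm, calculate L = I450/I535. Normalize the step from zero to one and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] for the midpoint T0.5 and width d.

3. Heat the chain by itself. A flat L suggests that the step needs the complex.

4. Label variants near and far from the heavy-chain interface. Similar transitions favour wholesale unfolding or release over one broken contact.

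5. Repeat with an equal mass of αB-crystallin. If clouding is delayed but the step stays put, aggregation is an unlikely cause.

6. Withdraw aliquots during heating, cool them, spin at 140,000 g for 20 minutes and run the supernatants on a gel. Look for light chain remaining after the heavy chain has pelleted. Expect only about half, since aggregates may trap the rest.

7. Run calorimetry and tryptophan fluorescence (I320/I365), heating everything at one rate, such as 1°C/min, because denaturation is irreversible. Omit the crystallin, which contains tryptophan. With ADP-BeFx, expect the dye step near the first calorimetric transition, several degrees before tryptophan reports motor-domain melting.

If these agree, report probable light-chain dissociation accompanying regulatory-domain unfolding. You will not know which comes first, and pelleting cannot time release precisely because it depends on aggregation.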